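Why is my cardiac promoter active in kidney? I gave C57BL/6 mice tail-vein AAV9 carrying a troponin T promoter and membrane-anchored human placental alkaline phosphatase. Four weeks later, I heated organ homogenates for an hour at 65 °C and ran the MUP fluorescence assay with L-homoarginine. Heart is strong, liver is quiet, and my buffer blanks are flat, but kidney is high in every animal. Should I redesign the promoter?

Hold off on cloning, because you are probably measuring the mouse's own enzyme. Kidney homogenates can stay highly active after both of those treatments, even in animals that never received vector. Flat blanks and quiet liver cannot tell you what survives in kidney.

Process organs from several vehicle-injected mice alongside yours. Use placental phosphatase standards to turn slopes into enzyme per milligram of protein, then subtract each organ's vehicle mean from its treated mean and calculate a confidence interval. You need your own baseline, since the reports rest on few mice and give no usable magnitude.

Next, stain fixed kidney from both groups, whole and sectioned, with a known positive tissue. Similarly high readings with negative staining mean background, so drop kidney from the specificity comparison and say why. Real leakage requires an excess over vehicle plus staining or reporter mRNA. If you cannot get those controls, report kidney as unresolved.

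Also run vector genome qPCR on that quiet liver. Its silence supports your promoter only if the vector got there.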